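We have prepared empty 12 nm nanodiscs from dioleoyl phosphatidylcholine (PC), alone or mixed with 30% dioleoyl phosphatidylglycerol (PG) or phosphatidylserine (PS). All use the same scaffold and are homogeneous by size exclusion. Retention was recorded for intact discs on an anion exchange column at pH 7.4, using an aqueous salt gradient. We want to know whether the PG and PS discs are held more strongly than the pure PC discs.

We will interpret retention by charge, as usual. That reasoning misleads when counting lipids left on scaffolds after laser disruption in LILBID mass spectrometry, where these dioleoyl lipids tie and lower counts come from short saturated PG or smaller scaffolds. Our discs remain whole in water, with their headgroups exposed to a positively charged resin, so that concern does not apply.

We will record conductivity at each elution maximum and report its difference from pure PC, with uncertainty across replicates. Elution at higher salt will indicate stronger binding.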